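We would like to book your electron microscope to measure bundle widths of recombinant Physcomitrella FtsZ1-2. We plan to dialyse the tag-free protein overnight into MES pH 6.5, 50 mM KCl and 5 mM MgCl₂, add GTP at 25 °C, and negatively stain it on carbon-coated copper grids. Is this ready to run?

Your dialysis step commits the whole preparation to a recipe worked out for a different organism's protein. A shared fold doesn't guarantee shared solubility, so such a transfer can lose the sample before the experiment starts. Here, a bacterial FtsZ buffer would leave you imaging clumps, and perhaps concluding that FtsZ1-2 cannot bundle.

Both FtsZ1-2 and FtsZ2-1 from this moss aggregate at acidic and neutral pH, for reasons unknown, and high KCl precipitates them too. Please keep the preparation alkaline from lysis onward, and assemble 7.5 µM protein in sodium-free 37.5 mM glycine-KOH pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. After 5–10 minutes with 5 mM GTP, adsorb for 30 seconds, wash three times with water, and stain with 2% uranyl acetate. Bring a grid made without GTP as well, which should show no filaments.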